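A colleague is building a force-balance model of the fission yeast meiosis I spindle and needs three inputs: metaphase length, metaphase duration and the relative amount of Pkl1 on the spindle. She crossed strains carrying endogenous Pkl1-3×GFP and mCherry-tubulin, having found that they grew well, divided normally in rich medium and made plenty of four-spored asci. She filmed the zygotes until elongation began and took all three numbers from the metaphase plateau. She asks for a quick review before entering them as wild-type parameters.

These inputs probably describe a spindle with weakened Pkl1. A tagged motor can pass all her checks and still be partly defective in meiosis I. With Pkl1-3×GFP, expect a shorter metaphase spindle, a longer metaphase, and microtubule protrusions during anaphase B in essentially every zygote. Her movies ended before the protrusions would appear, and abnormal spindles often still yield four spores. The fit should wait for the following work.

1. Write down what losing Pkl1 looks like and score it directly in the tubulin channel. Protrusions do not register in pole-to-pole length.
2. Film tagged and untagged strains, with the same tubulin marker, in rich-medium mitosis, mating-medium mitosis and meiosis I. Vegetative cells on the mating pad provide the second condition, which separates medium from division type.
3. Collect a stack every minute for three to four hours, following each spindle through breakdown.
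4. Split the length traces into assembly, plateau and elongation. Within each, compare duration, length, velocity and defect frequency with the untagged strain under identical conditions. About 20 cells per group reveal large shifts, although no defects in n cells only limits their frequency to roughly 3/n.
5. Measure Pkl1 where the strains agree, which should be the end of assembly, one minute before the plateau. On sum projections, divide the background-subtracted, integrated GFP line scan by the corresponding tubulin signal, since meiotic spindles contain more tubulin than mitotic ones.

The most important change is to take metaphase length and duration from untagged zygotes. Otherwise the fitted forces will absorb the tag's defect. The Pkl1 value should enter the model as an end-of-assembly estimate from a partly functional fusion, which may differ from the native level. Experience with these fusions is limited, so her own comparison must settle which phases are usable.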